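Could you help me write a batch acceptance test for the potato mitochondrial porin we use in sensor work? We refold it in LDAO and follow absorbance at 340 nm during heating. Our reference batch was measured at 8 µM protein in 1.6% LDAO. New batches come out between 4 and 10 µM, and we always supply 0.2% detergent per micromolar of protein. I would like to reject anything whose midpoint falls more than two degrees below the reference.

The most important change is to test every batch at the same absolute concentrations. Your recipe holds the ratio constant, but raising protein and detergent together can raise the midpoint. Additional detergent apparently protects more than additional protein harms, even when micelles far outnumber proteins. You could reject a good dilute batch and pass a poor concentrated one.

That expectation rests on narrow evidence, so measure the direction and size for your porin using one good preparation.

1. Record both concentrations and their molar ratio. Since 1% LDAO is about 43 mM, your ratio is about 8,600:1.
2. Prepare 2, 4, 7 and 10 µM protein in 1.6% LDAO. Also prepare 1.25, 2.5, 5 and 10 µM in 0.25%, 0.5%, 1% and 2% LDAO, respectively. Both series are essential, because the midpoint may fall along the first and climb along the second.
3. Check unheated samples by circular dichroism and look for oligomers. Low ratios can favour oligomers, and low detergent can alter folding even at your usual ratio.
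4. Scan both series at 0.5, 1, 2 and 5°C/min against detergent-matched blanks. Expect faster heating to raise the midpoint or even hide the transition.
5. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], with baseline A0, amplitude ΔA, midpoint Tm and width w. Assign no midpoint where the transition is missing.
6. Plot Tm against concentration and rate. Choose a low protein concentration with good folding, a complete transition and linear trends. A sensible candidate for your batches is 4 µM, 1% LDAO and 1°C/min.
7. Lock all three settings, remeasure the reference, and use independent refoldings to judge whether two degrees exceeds normal variation.

Cross-check with a circular dichroism melt at 215 nm, whose midpoint may be several degrees higher. Keep the two values separate, and treat neither as equilibrium stability if aggregation is irreversible.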